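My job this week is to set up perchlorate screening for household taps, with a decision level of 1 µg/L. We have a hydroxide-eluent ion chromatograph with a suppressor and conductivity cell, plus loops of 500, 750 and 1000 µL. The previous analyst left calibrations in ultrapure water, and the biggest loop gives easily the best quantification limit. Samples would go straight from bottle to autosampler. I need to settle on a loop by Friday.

Ultrapure standards cannot settle this. Tap water's chloride and sulfate leave a tail that distorts perchlorate, increasingly so with bigger loops and lower concentrations. My largest loop could read 1 µg/L a third to a half low, reproducibly passing taps that should fail. Experience varies between labs, so I'll check ours. For each loop, I'll spike comparable perchlorate-free water at 1 and 5 µg/L and calculate recovery as its area over the matching ultrapure standard's. I want 85–115% at the lower level with enough signal. Otherwise, I'll validate barium/silver/hydrogen cartridge cleanup.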